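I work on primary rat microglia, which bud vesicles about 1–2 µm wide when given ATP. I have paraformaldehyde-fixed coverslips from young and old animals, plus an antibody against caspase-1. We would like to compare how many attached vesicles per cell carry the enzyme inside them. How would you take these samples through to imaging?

Skip standard 0.1% Triton X-100, which can leave intact-looking cells stripped of vesicles. Instead, combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% and 0.0006% respectively. Measure carefully, because about sevenfold more can detach vesicles. Apply for 8 minutes at room temperature, rinse once gently, and keep later solutions detergent-free.

Around half may disappear anyway, so treat both ages identically and call your counts minimums. These conditions come from one macrophage line, so compare transmitted-light counts before and after staining a spare coverslip.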